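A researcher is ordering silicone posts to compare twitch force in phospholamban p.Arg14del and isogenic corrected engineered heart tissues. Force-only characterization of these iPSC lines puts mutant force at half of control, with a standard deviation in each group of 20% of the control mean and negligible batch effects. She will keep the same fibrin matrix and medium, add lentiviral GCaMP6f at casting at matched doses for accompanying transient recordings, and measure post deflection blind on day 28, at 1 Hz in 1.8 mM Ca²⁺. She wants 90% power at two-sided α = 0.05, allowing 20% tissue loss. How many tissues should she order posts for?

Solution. Start with the stated effect. A difference of 50% of control force divided by a standard deviation of 20% gives a standardized effect of 2.5. The normal approximation suggests about 3.4 tissues per group, but samples this small require the t distribution, under which four give roughly 84% power and five roughly 93%. Dividing five by 0.8 and rounding up gives seven per genotype, or fourteen tissues.

Next, ask whether that effect carries over. Batch variation could reduce the effective sample size, but it is stated to be negligible. Matrix and medium are unchanged, while fixed pacing and bath calcium prevent differences in beating rate or calcium supply from confounding the comparison. Matched lentiviral doses should roughly equalize any general burden of transduction.

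The sensor itself is harder to dismiss, because the earlier measurements were made without it. GCaMP6f contains calmodulin and binds cytosolic calcium, so it acts as an added buffer throughout four weeks of maturation. Phospholamban regulates calcium reuptake, and the mutant's weakness may develop partly through chronic stress from disturbed calcium handling. Buffering could relieve that stress in mutant tissues while leaving controls unchanged or slightly weaker. Equal doses would not cancel an effect that depends on genotype. If the gap shrank from 50% to 25%, for illustration, five tissues per group would give only about 40% power. Increasing that number would merely estimate an altered phenotype more precisely.

Partial masking is a credible risk, though its size cannot be predicted from these data. The calculation is dependable only for tissues resembling those already characterized, so the one design change is to keep the primary force comparison free of GCaMP6f and record transients in transduced siblings.

She should order posts for 28 tissues, meaning 28 pairs. Seven untransduced tissues per genotype supply the powered force comparison, and seven transduced tissues per genotype supply the accompanying calcium recordings, with the same allowance for loss.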